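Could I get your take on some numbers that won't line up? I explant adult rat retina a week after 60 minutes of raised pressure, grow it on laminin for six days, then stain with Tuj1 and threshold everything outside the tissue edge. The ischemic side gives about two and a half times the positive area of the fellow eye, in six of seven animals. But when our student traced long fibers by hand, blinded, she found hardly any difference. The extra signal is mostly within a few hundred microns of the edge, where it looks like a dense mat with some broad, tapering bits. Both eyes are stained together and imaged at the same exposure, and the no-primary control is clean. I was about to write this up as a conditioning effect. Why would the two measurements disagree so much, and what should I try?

My best bet is that the extra area is reactive glia spreading out of the ischemic tissue. Ischemia increases the migration of Müller cells and astrocytes, some of which express βIII-tubulin, and broad, tapering processes near the edge fit them well. Thresholding counts all of this, whereas your student selected axons. The no-primary control only clears the secondary and autofluorescence.

There are two other possibilities:

- Short neurites may be sprouting, perhaps over a glial carpet. If so, count them separately from long axons.
- Damaged tissue may flatten or shed neurons beyond your outline. Redraw the edge using brightfield or DAPI, and exclude cell bodies.

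The quickest test is to restain your existing cultures with DAPI and rabbit anti-GFAP (assuming mouse Tuj1), then take confocal sections through the mat. Profiles positive for both indicate glia, even without a visible nucleus, which may remain inside the explant. Thin, continuous, GFAP-negative fibers indicate neurites. These often run along glia, so deleting every GFAP-positive pixel would remove real axons. If the cells lack GFAP, try vimentin or Sox9, since Müller cells vary in culture.

For the next analysis and run, I would do the following:

- Count GFAP-negative axons crossing rings 250, 500 and 1,000 µm from the edge, blinded, and compare paired eyes with the animal as n.
- Report glial migration separately, as GFAP-positive area outside the explant divided by explant area.
- Confirm axons with neurofilament or GAP-43, relying on shape too, since reactive glia can express GAP-43.
- Count RBPMS-positive cells in a matched piece fixed at dissection. Sixty minutes of ischemia can kill many ganglion cells, so equal axon numbers could conceal better growth per survivor.
- Include retina explanted a week after optic nerve crush as a positive control, if your approval covers it.

If the mat remains inseparable, score only GFAP-negative fibers beyond it. Real regrowth can accompany glial migration, but I would hold off on claiming conditioning unless axon number, length or growth per surviving cell increases. For now, you have a reproducible increase in Tuj1-positive area near the explant that may reflect glia, axons or both, with no clear gain in long axons.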